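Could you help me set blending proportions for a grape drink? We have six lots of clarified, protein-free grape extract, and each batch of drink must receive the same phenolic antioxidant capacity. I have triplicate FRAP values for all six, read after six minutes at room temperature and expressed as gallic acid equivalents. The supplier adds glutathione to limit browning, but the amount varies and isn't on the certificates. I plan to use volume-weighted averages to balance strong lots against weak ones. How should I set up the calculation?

Remeasure the lots first, because those values probably overstate the phenolics by different amounts. A small thiol like glutathione gives little FRAP signal alone, yet two moles per mole of phenol can roughly double the reading, and certain pairs approach fivefold. Your weakest lots are liable to the largest relative errors. Even with known glutathione levels, deducting one or two electrons per thiol would tend to leave bias behind.

1. Gauge the interaction. Run gallic acid and glutathione separately and together at thiol:phenol ratios of 1:1, 2:1 and 4:1, matching each final concentration alone and mixed. Calculate percent deviation as 100 × (mixture − sum)/sum.

2. Find a masking dose for each lot. Add increasing amounts of mercury(II) acetate to aliquots before the FRAP reagent, and choose the plateau where the solution remains clear. The target is about 2.5 moles per mole of thiol. Less than one equivalent masks incompletely and more than 2.5 causes turbidity, both of which raise absorbance. Mercury is highly toxic, so work away from food production and collect everything as hazardous waste.

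3. Verify that mercury does not shift the blank and that a masked standard mixture comes within about 10% of gallic acid alone. These guidelines come from a few pure compounds, so also spike an extract with glutathione and confirm that remasking restores its plateau value.

4. Blend using the masked values. For a strong lot with capacity A, a weak lot with capacity B and a target T, the volume fraction of the strong lot is (T − B)/(A − B). If T came from an unmasked reference lot, remeasure that too. Confirm the recipe on a masked aliquot of a pilot blend.

5. If you also need a total that includes glutathione, use CUPRAC without mercury, since it is nearly additive. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample, then read at 450 nm after 30 minutes.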